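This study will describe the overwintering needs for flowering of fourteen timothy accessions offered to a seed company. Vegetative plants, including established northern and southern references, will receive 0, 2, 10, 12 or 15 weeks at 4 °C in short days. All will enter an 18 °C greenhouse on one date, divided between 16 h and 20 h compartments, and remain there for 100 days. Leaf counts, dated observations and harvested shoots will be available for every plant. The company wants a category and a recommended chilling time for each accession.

The primary outcomes will be days from transfer to heading and the proportion of plants heading, with non-heading plants listed explicitly. Final leaf number will be supporting evidence only. It frequently remains unchanged in strongly responsive timothy, so it cannot justify a negative finding.

Categories will be assigned at 16 h and labelled accordingly. An accession will be cold-requiring if heading is confined to chilled plants, facultative if chilling advances or increases it, and unresponsive if unchilled plants match chilled ones in speed and completeness. Accessions with no heads will remain unclassified at that photoperiod.

The 20 h data will be analysed separately to test whether long days substitute for cold. Pooling compartments could make a northern accession that requires cold at 16 h appear facultative.

Shoots will be scored as vegetative, elongating (nodes present, apex vegetative) or generative. We will calculate 100 × generative tillers / total tillers separately for main and side tillers, because main tillers saturate earlier. The recommended duration will be that beyond which neither percentage nor heading date improves.

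Conclusions will remain provisional until the references separate as expected and a second run agrees.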